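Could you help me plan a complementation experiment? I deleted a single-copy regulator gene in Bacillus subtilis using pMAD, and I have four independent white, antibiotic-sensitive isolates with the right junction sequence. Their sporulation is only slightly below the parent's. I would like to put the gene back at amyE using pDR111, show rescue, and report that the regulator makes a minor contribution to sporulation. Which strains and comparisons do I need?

Before adding the gene back, establish that your isolates really lack it. A pMAD clone can gain a copy of its target elsewhere while showing a perfect junction and losing the vector markers. If expressed, that copy could make a major regulator look minor. This rests on limited observation, with frequency and expression unknown, but you should test now, because your amyE construct will itself give a positive result.

1. **Prepare DNA** from a purified colony of each isolate.
2. **Look for the gene by PCR** with two primers entirely within the deleted region. Exclude the homology arms, leftover coding ends and stretches conserved in related regulators. Run the parent and a no-template reaction alongside, and amplify an unrelated locus from each isolate's DNA.
3. **Keep isolates with no internal product**, provided that the parent and unrelated locus amplify and the blank is clean. This rules out the amplified segment throughout the genome. If a product appears, restreak and extract again to address mixed cultures or contamination, and drop any isolate that stays positive.
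4. **Finish verification** with a backbone PCR and a PCR from outside both arms.
5. **Build the comparison strains** by integrating pDR111 carrying the gene, and separately the empty vector, into at least two verified isolates. Put the empty vector into the parent too.
6. **Check the integrants by PCR** for insert size, absence of backbone and an intact neighboring ldh locus, where pDR111 integration can remove about 250 base pairs.
7. **Measure sporulation** as heat-resistant colony counts divided by total viable counts. Compare parent, mutant and complemented strains in independent cultures, with and without IPTG.

If verified mutants show the mild defect and the added gene restores the parental level, you can report a minor contribution under your conditions.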